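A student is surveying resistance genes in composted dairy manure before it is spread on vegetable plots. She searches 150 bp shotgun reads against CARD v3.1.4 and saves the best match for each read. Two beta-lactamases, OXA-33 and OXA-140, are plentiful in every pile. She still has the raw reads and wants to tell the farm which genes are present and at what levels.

**1. Do the two names establish that there are two genes?**

No. Aligning these references against the whole OXA-1 family shows that OXA-33 (768 bp) and OXA-140 (705 bp) are exact but incomplete copies of OXA-4 (831 bp). Reads tie between the entries, so saving one match scatters a single gene across several names.

**2. Which allele should she suspect, and how can she confirm it?**

She should suspect OXA-4, however few hits it received, because it contains both references. OXA-1 is more familiar, but familiarity is not evidence. She should assemble each pile's reads, predict genes, and compare the complete gene with full-length alleles, checking reference coverage and the runner-up matches. Reads mapped back should cover it evenly and agree at the positions that distinguish it.

**3. What should she report?**

She should give the family, the supported allele and both merged labels, with one abundance. Counting each read once against the complete gene, copies per 16S rRNA gene equal (gene reads / 831) / (16S reads / 16S length). Until assembly confirms the allele, she should write "most likely OXA-4."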